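In stirred-tank fed-batch cultures of E. coli BL21(DE3) with strong Lpp knockdown, HCl treatment followed by reversed-phase HPLC often misses nearly all extracellular CASPON-SST, a fusion peptide, while SDS-PAGE shows clear bands. Relying on HPLC alone can make you discard a productive strain or process.

A likely explanation is that the peptide is enclosed in acid-resistant outer membrane vesicles. These cells do shed vesicles, but the peptide could instead be precipitating or sticking to other material during sample preparation. A gel of untreated supernatant avoids either loss.

Clear peaks from spiked standard show that the instrument works, but cannot show that peptide made by the cells is recovered. Success at small scale is no assurance either. In microtiter cultures in low-density medium, HPLC matches the gel for this peptide even with strong knockdown, so keep using it there, and for purified peptide.

Partial knockdown in reactors is not established as safe, even when HPLC gives a substantial signal. For those cultures, and for other peptides, hosts or ways of weakening the outer membrane, compare HPLC with a gel before relying on it. One way to get the gel estimate follows.

1. Pellet the cells and reserve supernatant without acidifying or filtering it.
2. Heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel beside a dilution series of purified peptide.
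3. Include supernatant from a same-age knockdown culture without product induction to reveal comigrating host proteins. If it shows a strong band at the product's position, confirm your band's identity before quantifying.
4. Stain with Coomassie and measure only the intact peptide band, within the standards' linear range. Divide micrograms in the band by microliters of original supernatant loaded to estimate titer in g/L.

Run HPLC on the same early, middle and late reactor samples. If it reads low, put the HPLC-prepared portion on a gel beside the untreated one, loading equal amounts of original supernatant. A lost band points to sample preparation. If the band survives without a matching peak, confirm its identity before blaming the chromatography. Report the gel estimate while you revise the method, and repeat the comparison whenever medium, scale or knockdown strength changes.

For reactor cultures with strong Lpp knockdown, quantify untreated supernatant by SDS-PAGE from the first run, and trust HPLC only once it matches the gel on real reactor samples.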